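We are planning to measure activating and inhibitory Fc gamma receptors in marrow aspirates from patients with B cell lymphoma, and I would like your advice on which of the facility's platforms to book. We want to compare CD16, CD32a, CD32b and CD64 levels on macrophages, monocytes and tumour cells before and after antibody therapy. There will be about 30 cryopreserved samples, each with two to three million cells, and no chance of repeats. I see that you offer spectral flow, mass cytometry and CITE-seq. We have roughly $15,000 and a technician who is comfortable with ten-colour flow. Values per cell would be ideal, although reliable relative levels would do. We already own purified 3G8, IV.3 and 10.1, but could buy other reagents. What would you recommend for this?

I would book spectral flow. It suits your technician and budget, handles macrophage autofluorescence and allows bead calibration. Mass cytometry loses more cells, and CITE-seq would probably exceed $15,000.

Buy conjugated 3G8, IV.3 and 10.1, plus the CD32b-selective clone 2B6, and add viability, lineage and light chain markers. For antibodies bound per cell, split each sample into four tubes, each with one receptor in PE at saturation, and calibrate with Quantibrite beads. Saturating IV.3 can also bind CD32b on tumour cells, so pre-block every CD32a tube with unlabelled aglycosylated 2B6 (10 µg/mL, 15 minutes). If cells are scarce, use one tube, adding labelled 2B6 first instead, and report relative levels.

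Pilot on spare frozen marrow, since macrophages recover poorly, and run each patient's pair together with a reference sample. IV.3 cross-reactivity varies between labs, so check that blocking lowers B cell staining and spares monocytes. Bound therapeutic antibody can mask Fc receptors and CD20, so test for interference in the pilot and identify tumour cells using CD19 and light chain.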